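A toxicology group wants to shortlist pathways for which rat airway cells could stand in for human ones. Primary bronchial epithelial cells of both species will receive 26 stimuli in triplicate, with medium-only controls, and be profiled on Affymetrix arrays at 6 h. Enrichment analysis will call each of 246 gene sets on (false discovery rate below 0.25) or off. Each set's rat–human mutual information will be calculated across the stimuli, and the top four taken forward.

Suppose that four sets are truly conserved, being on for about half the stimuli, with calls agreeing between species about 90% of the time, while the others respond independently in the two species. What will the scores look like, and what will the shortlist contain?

Each response passes from RNA to an enrichment result, then to a binary call, and finally into a two-by-two table of 26 stimuli. Responses outside the six-hour window are missed, magnitude is discarded, and the lenient threshold admits some false calls. Those losses are already included in the stated 90% agreement, however. A set that is on half the time carries one bit, and 10% disagreement removes about 0.47, leaving about 0.53 bits. Sampling will spread the four conserved scores over roughly 0.3 to 0.8.

The main question is whether the luckiest of 242 independent sets can reach that range. With 26 observations, a typical independent set scores only about 0.03 bits, and the largest should be roughly 0.25. For balanced calls, that corresponds to 20 or 21 agreements, whereas a conserved set averages 23 or 24. Chance would have to deliver about 0.5 bits routinely to dominate the ranking, and it falls well short. It can overtake an unlucky conserved set, since each has roughly a one in ten chance of five or more disagreements.

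Rarely active sets might also match by coincidence, but mutual information is capped by the entropy of the calls. A perfectly matched single response earns only 0.24 bits, and a set that is always off earns zero. Two perfectly matched responses earn 0.39, but that happens only once in 325 such sets. The score also rewards systematic disagreement, which a glance at the leading tables would reveal.

The scores should therefore form a large mass near zero, with a thin tail to about 0.25 bits and the conserved sets around 0.5. The shortlist will most likely contain all four conserved sets, occasionally three plus a chance entry near the bottom, and seldom fewer. Taking the top four is sound under these assumptions, although their order will mean little.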